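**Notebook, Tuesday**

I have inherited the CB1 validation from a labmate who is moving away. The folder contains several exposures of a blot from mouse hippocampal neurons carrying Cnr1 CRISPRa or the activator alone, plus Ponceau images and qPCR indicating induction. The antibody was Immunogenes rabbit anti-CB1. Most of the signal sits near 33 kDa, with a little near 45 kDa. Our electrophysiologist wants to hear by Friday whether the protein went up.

I need a band that follows induction, and loss in a knockout cannot promise that. Here I expect about two to five times more signal at 45 kDa and essentially no change at 33 kDa, so the strongest band or the total could mislead me.

I am fixing 45 kDa as my readout now. I will confirm each band's linear range, normalize to Ponceau, divide by its own control mean and report both. Since labs disagree about this pattern, I will also ask our electrophysiologist to test the CB1 agonist response.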